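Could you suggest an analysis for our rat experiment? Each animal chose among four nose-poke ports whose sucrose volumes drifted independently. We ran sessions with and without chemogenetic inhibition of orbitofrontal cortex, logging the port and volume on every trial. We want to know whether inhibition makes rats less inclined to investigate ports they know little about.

The standard analysis combines learned value, uncertainty and a bonus for the last port visited, but that bonus misses habits lasting several trials. Because recently visited ports are also well known, the leftover repetition gets scored as uncertainty avoidance. If inhibition loosens those habits, a real loss of exploration could disappear.

I would give each port a memory of visits, H, zeroed at the start of a session. After each poke, update every port by H ← H + α(c − H), with c equal to 1 for the visited port and 0 elsewhere.

Take expected volumes μ from a Kalman filter, and let U count the different ports tried since this one was last used, assigning 3 to untried ports. Using pre-poke values, fit P(i) ∝ exp[β(μ_i + φU_i + ρH_i)]. Allow hierarchical inhibition shifts on β, φ, ρ and logit α, since habits can change in duration as well as strength. The φ shift answers your question.

The count is a provisional choice, so cross-validate it against Kalman uncertainty. Finally, simulate rats in which only ρ or α changes, and confirm that fitted φ stays put.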